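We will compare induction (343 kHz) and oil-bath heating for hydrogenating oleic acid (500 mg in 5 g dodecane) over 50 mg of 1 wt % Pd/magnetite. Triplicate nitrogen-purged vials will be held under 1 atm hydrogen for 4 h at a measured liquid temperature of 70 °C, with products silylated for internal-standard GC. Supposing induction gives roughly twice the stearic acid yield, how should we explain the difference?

Let's start with where the heat goes. In the bath, liquid warms the catalyst, so both sit near 70 °C. Under induction, the magnetite warms the liquid and must be hotter than it. With a rough activation energy of 30–60 kJ/mol, we need an extra 10–25 °C to double the rate. An isolated nanoparticle sheds heat far too quickly for that, but a settled bed or millimetre-scale clumps dissipating around a watt could plausibly manage it.

Could the magnetite itself be making stearic acid? It would have to rival the palladium, yet iron oxide activates hydrogen very poorly at 1 atm and these temperatures, even allowing a few tens of degrees extra. It can bind some oleic acid as carboxylate, but that produces no stearic acid, which we measure directly. We can set this aside.

We should also consider hydrogen delivery. Full conversion takes about 1.8 mmol, or roughly 45 mL, so gas must keep dissolving throughout the run. If that step limits the rate, different agitation could matter. With a maintained supply and the same nonmagnetic mixing in both setups, a twofold difference from this source is unlikely.

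Our best explanation is therefore that induction heats the catalyst directly, leaving the palladium in catalyst-rich regions warmer than the measured liquid and speeding up ordinary hydrogenation. We need no special magnetic effect on the chemistry. The yields do not measure that temperature, but bath runs at 80–100 °C would show what effective temperature matches the induction result.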